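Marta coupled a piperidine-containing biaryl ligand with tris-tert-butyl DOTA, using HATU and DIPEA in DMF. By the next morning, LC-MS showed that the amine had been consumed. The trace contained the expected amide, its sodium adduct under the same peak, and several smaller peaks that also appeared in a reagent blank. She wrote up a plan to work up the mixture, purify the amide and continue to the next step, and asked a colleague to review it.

Purifying as soon as the amine disappears is standard, but it can waste product when the reagent is unprotected DOTA-p-nitrophenyl ester. That coupling can leave conjugate bearing one to three extra nitrophenyl groups, which about 3 hours at 70 °C converts into product before HPLC.

Marta, however, used tris-tert-butyl DOTA with HATU. The chelator's other three acids are blocked, and her flask contains no source of nitrophenyl groups. Heating would recover nothing. She should work up and purify the amide as planned, then remove the tert-butyl groups with TFA.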